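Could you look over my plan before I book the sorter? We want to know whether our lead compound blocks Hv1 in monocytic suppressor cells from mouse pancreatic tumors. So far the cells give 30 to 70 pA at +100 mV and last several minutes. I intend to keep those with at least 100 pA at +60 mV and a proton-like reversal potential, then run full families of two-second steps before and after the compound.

A quick run would probably conclude that most of these cells lack Hv1, when your filters had excluded them. Genuine currents here often stay below 100 pA, and leak biases their tail reversal toward zero. Remove both requirements.

1. Use impermeant ions and strong buffers, with internal pH 6.2 and external pH 7.4.
2. Replace the families, which these cells seem to tolerate badly, with two-second ramps from −60 to +150 mV, spaced 10 seconds apart, holding at −80 mV.
3. Subtract from each ramp a line fitted to its own linear, subthreshold portion between −60 and −30 mV. Average two or three readings near +145 mV.
4. Keep stable cells whose signal clearly exceeds subtraction error and declines reversibly, with rising threshold, at pH 6.4, 6.2 and 5.7. Your pilot noise should set the limits, since these rules are provisional.
5. Test one concentration at pH 7.4, reporting plateau current over baseline alongside time-matched vehicle.
6. End with 200 µM ClGBI, anticipating about 75% loss.

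Check any hit with steps in transfected cells, because shifted gating can imitate block.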